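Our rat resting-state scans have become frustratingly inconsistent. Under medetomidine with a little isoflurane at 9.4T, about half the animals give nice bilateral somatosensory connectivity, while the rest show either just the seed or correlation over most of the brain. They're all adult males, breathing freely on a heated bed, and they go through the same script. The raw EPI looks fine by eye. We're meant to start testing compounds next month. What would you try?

My best bet is variable anaesthetic state. Seed-only maps often mean an animal is too deep or physiologically compromised, while brain-wide correlation suggests isoflurane burst suppression.

Standardise that first. A common starting point is medetomidine at 0.05 mg/kg subcutaneously, then 0.1 mg/kg/h, with isoflurane at 0.3 to 0.5% (halve the injected doses for dexmedetomidine). Keep induction brief, prime the infusion line, and scan in a fixed window, say 60 to 90 minutes after the bolus and at least 30 minutes after lowering the isoflurane.

Next comes physiology, since hypercapnia and temperature drift both alter BOLD. Hold rectal temperature at 37 ± 0.5 °C and saturation above 95% on about 30% oxygen, and wait for steady breathing. Check blood gases in a few pilots, because good saturation can hide CO2 retention.

To separate these from motion or seed misplacement, compare carpet plots, motion traces and anaesthetic logs from your good and bad scans. Global bursts without movement suggest burst suppression, while bursts with movement call for better head fixation and censoring. For seed-only animals, check registration and local temporal SNR.

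Pilot four to six rats twice, requiring strong left to right S1 correlation and little S1 to cingulate correlation. If they remain inconsistent, intubate and ventilate to control CO2 before starting compounds.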